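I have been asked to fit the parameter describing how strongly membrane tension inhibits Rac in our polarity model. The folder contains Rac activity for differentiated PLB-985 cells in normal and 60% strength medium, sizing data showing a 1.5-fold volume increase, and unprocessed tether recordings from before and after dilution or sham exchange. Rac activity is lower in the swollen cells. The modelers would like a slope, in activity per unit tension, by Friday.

These are heavily folded, neutrophil-like cells, and they have swollen only 1.5-fold. That calls for 1.5^(2/3) ≈ 1.31 times the apparent area, whereas a neutrophil can roughly double its surface by unfolding. My starting expectation is therefore unchanged tension. If I inferred tension from volume, I could be dividing by an increase that never happened.

So the recordings come first. Other groups disagree about this response, which is another reason to look at ours. I will calculate each cell's after-to-before force ratio at the Rac sampling time, compare with the shams, and put a confidence interval on the result. Since T = F²/(8π²κ), squaring the ratios gives relative apparent tension, provided bending rigidity κ holds steady.

If the interval includes 1, these data cannot support a bounded slope, though a small or fleeting rise remains possible. Rac might instead be responding to curvature, shape or osmotic side effects. I would then request stronger dilutions that measurably raise force in intact cells, plus confinement as a separate test of deformation.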